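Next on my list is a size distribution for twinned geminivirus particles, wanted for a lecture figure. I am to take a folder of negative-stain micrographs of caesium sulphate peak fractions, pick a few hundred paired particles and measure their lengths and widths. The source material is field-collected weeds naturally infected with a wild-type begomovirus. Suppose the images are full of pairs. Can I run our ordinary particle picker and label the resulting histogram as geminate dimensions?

The label depends on the pairs being geminates, so I should recall when that assumption fails. It fails when coat protein is expressed in trans with a full-length replicon in leaves. Wild-type protein then makes many doubles, which are just two neighbouring isometric shells, and interface mutants can make doubles with no detectable geminates while still banding normally. Measuring every pair from that kind of material would put the wrong objects in my histogram.

These images, though, are of particles from a wild-type infection. The virus makes its own unaltered coat protein from its own genome, and that gives essentially all geminates. Nothing has been supplied in trans, and there is no interface mutation to consider. The ordinary reading of a pair is the right one here.

I will run the picker with our usual settings, measure the long and short axes, and convert pixels to nanometres using the recorded calibration. Then I will plot both distributions with their means and standard deviations, and label the figure as geminate particle dimensions.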